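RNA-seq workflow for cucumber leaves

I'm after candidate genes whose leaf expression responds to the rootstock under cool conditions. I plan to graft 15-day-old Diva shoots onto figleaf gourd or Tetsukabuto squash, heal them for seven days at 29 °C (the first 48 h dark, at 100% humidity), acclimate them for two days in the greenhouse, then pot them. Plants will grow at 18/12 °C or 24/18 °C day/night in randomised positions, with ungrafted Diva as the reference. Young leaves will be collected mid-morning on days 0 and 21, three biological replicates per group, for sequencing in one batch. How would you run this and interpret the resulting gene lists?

Your ungrafted reference skips cutting and healing, so its comparisons mix rootstock effects with grafting effects. That matters: day 0 falls only about nine days after wounding, and developmental delays can persist to day 21. Even genes shared by both rootstocks could simply reflect grafting.

Add Diva grafted onto Diva, healed identically and sampled at both temperatures and times, as your main reference. Fit rootstock, temperature and their interaction at day 21 with FDR control, using the interaction to identify cool-specific candidates.

Without self-grafts, figleaf versus Tetsukabuto remains a fair rootstock comparison, but lists against ungrafted Diva show the combined response to grafting and rootstock.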